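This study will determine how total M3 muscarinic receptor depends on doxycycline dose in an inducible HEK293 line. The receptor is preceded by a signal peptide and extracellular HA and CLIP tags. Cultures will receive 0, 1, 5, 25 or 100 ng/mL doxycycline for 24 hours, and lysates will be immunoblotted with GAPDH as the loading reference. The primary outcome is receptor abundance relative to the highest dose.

Anti-HA densitometry is the natural first choice, but it can yield an inducible band while missing the predominant mature, N-glycosylated receptor, even under denaturing conditions. We will therefore quantify with anti-SNAP/CLIP. On that blot, receptor bands must be absent from parental cells, and the mature band will be the one replaced by a faster species when about 6 µM tunicamycin is included throughout induction. Each dose will be scored as (mature + immature) / GAPDH after background subtraction. Because supporting evidence is sparse, we will also compare both antibodies on the same lysates.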